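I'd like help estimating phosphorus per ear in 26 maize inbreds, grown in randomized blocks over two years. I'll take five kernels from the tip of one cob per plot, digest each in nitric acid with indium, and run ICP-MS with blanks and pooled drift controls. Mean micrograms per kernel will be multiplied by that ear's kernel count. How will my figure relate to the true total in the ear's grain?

I start by picturing a kernel at the tip of the ear. Its silk emerges among the last, so it is fertilized days after those lower down. By the time it begins drawing on the phloem, its older neighbours are already strong sinks, and whenever supply tightens it is among the first to go short. It usually matures lighter, with a smaller embryo, which is where most of its phosphorus is stored as phytate. That phosphorus stays put through drying and storage, and a complete digestion releases it, so I expect an accurate measurement of an unusually small kernel.

I wonder first whether this late filling changes its phosphorus concentration. It may shift modestly either way, but phosphorus and dry matter accumulate broadly together, so micrograms per gram would probably be fairly representative.

Your calculation, though, uses micrograms per kernel, which treats every kernel on the ear as being the size of a tip kernel. As a rough estimate, filled tip kernels weigh 10–30% less than the ear average. A kernel that is 20% lighter would need a 25% higher concentration to compensate, and I think that is unlikely. Indium, blanks and drift controls cannot detect this shortfall, and it will recur in every block and year. Because inbreds differ in how well they fill their tips, it could also reorder your lines.

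I therefore expect your figure to underestimate the ear's true grain phosphorus, by roughly 10–30% and by more where tip fill is poor. I would shell each ear, weigh all its grain, grind a well-mixed sample, and multiply its phosphorus concentration by the total grain mass on the same moisture basis. If you need single-kernel digests, draw the kernels at random from the shelled grain, weigh them, and scale up by mass.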